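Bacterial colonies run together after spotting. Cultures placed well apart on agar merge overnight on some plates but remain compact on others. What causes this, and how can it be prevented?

The likeliest cause is surface moisture, which lets cells swim or swarm between spots. Fresh plates and those with condensation are the usual offenders. Dry plates with lids ajar in a laminar flow hood for 20 to 30 minutes, spot only 2 to 3 µL, and let it soak in completely before incubating inverted.

If merging follows a batch of medium, check that it contained 1.5% agar and was mixed well before pouring. If it follows particular strains, suspect true swarming or surfactant-assisted sliding, common in Bacillus, Proteus and Pseudomonas. Use 2% agar and a shorter or cooler incubation for those.

To tell these apart, spot the same cultures on dried and undried plates from one batch. Anything that still spreads can have its own well of agar in a multiwell plate.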